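How dead is a disabled component?

A chloride channel mutant, CLC-0 Y512A, supposedly has its slow gate fixed open, leaving only its fast gate to interrupt the current. Yet slow closures continue, and they distort the fast gate's measured opening rate. A different mutant, C212S, gives cleaner records.

A tail fused to a protein can cover the surface by which it pairs. Mutating one contact may leave this blockade intact, probably because the tether compensates for weak binding. Scrambling the tail gives a better control. Both problems yield to a more thorough shutdown.

Exercise

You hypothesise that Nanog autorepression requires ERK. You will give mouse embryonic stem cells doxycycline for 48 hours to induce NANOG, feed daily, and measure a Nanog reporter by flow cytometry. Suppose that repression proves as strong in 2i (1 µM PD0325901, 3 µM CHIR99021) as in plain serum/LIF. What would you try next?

Solution

The test presumes that inhibition is total, but a hampered component can go on doing its job. Here 2i corresponds to the imperfect mutations, and surviving ERK activity to the unwanted closing or binding. You might be about to discard a correct hypothesis.

Although PD inhibits ERK's activator, MEK, CHIR can let phosphorylated ERK recover from around eight hours after each feed. The cleaner shutdown therefore comes from removing a drug. Adapt cells for two passages to serum/LIF with 1 µM PD alone, confirm induction, and repeat, expecting repression to disappear. Cross-check with the FGF receptor inhibitor SU5402 at 2 µM, also without CHIR. Findings differ between groups, so follow phosphorylated ERK in both PD and 2i across the full 48 hours.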